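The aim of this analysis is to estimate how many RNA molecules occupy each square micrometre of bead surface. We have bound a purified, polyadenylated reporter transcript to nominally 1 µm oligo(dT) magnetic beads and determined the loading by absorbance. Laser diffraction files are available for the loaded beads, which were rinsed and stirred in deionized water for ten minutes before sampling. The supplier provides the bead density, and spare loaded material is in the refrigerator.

The ten minutes in water mean that the recorded diameters may describe agglomerates. Loaded beads can reach about 3–6 µm there despite stirring, whereas high-salt buffer containing SDS keeps them near 1.1 µm. Low ionic strength therefore does not guarantee single beads.

We will transfer spare material into Tris with 0.5 M LiCl and 1% SDS and probe-sonicate it, starting from one minute at about 50 kW/m³. Because that setting applies to 0.4 L and cold storage also causes agglomeration, we will verify dispersion microscopically. We will measure size immediately and every five minutes under stirring.

Only stable, single-bead distributions will enter the calculation. Geometric area per gram is 6/(ρ·d32), where ρ is bead density and d32 is the surface-weighted mean diameter. Coverage is the originally measured number of molecules per gram divided by this area, so a threefold overestimate of diameter would triple the answer.

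This behaviour is known for only one bead type, so we will also image our beads in water before interpreting the existing files.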